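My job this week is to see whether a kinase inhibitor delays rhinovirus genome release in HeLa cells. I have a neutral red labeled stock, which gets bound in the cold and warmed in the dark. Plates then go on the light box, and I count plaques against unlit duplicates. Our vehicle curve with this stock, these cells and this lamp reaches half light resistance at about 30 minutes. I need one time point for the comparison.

I'll illuminate at 30 minutes, the midpoint of our existing curve. A genome release half-time can mislead when it is used to schedule neutralizing antibody, because escape from antibody may register much later and needs its own calibration. My infections are stopped by light, under the same conditions that produced the curve, so the number applies directly. I'll divide lit by unlit plaque counts separately for inhibitor and vehicle. Vehicle should be near one half, and a lower fraction with inhibitor would indicate delayed release.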